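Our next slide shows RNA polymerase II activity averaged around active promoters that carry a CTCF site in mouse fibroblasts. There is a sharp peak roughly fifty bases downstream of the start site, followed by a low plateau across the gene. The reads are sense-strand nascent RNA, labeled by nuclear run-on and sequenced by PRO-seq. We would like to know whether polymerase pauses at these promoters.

When a profile comes from sheared chromatin, as in ChIP-seq, accessible sites can yield extra DNA and make a peak by themselves, so we compare against input. But these reads are RNA made by engaged polymerases. No chromatin fragments were recovered for sequencing, so that bias has no way in. We can proceed as usual. For each gene, divide read density just downstream of the start site by density in the gene body. That is the pausing index, and values well above one support promoter-proximal pausing.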